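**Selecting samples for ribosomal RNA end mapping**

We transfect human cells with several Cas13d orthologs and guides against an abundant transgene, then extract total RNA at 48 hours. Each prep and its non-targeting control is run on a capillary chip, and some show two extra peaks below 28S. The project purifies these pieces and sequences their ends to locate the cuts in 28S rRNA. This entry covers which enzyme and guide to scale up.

1. **Use the traces directly.** They mislead when orthologs are ranked for transcriptome-wide damage, which calls for an untargeted reporter. Here the rRNA fragments are themselves the material wanted, and electrophoresis measures them.
2. **Divide the fragment peak area by total RNA area.** This corrects for loading.
3. **Inspect the matching control.** Sharp peaks confined to the targeting sample indicate guide-dependent cutting, whereas smears suggest poor handling.
4. **Scale up the combination with the largest reproducible fraction.** It supplies the most fragment per microgram of RNA.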